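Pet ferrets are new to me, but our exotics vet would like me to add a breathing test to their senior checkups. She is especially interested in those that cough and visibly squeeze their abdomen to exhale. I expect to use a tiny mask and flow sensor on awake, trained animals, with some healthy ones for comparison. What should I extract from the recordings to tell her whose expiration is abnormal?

The sensor records flow over time, and the software integrates it to draw the loop. In that conversion, any period when little air moves gets squeezed into a sliver. Small dogs with severe bronchomalacia and expiratory effort have just such a period: a brisk start, then a drawn-out tail, with no scooping or flattening. The pattern is established in dogs, so for ferrets my working assumption is simply that an unscooped loop cannot clear them.

I will therefore save the time traces, taking 5–10 consistent, clean breaths at 200 Hz from a calibrated, size-matched sensor once each animal has settled. I want the time from flow slipping below 25% of its expiratory peak to the end of expiration, divided by expiratory time. I also want the area under the volume-time curve, running from tidal volume down to zero, as a percentage of tidal volume times expiratory time.

A hidden tail will push the first up and the second down. I will send both with each loop, and flag ferrets outside our healthy animals' range for the vet to consider bronchoscopy.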